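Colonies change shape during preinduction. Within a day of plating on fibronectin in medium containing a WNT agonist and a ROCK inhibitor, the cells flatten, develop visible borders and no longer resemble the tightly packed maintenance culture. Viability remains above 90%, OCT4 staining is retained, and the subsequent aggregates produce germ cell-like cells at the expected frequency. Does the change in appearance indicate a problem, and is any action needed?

No, this is the expected appearance, and no action is needed. WNT activation moves the cells towards an early mesoderm-like state, which loosens their packing and makes the borders visible. Fibronectin encourages spreading, and the ROCK inhibitor relaxes the contractility that keeps colonies compact, so flattening within a day is normal.

High viability and retained OCT4 both fit, but the strongest evidence is that the aggregates produce germ cell-like cells at the expected frequency. There is no reason to add more marker checks or to reduce the agonist or inhibitor to restore the maintenance morphology, and doing the latter could lower your yield.

Keep the seeding density and preinduction time consistent, ideally to within a couple of hours, because competence is transient and cells left too long drift towards mesoderm or endoderm. It is also useful to photograph a good run just before aggregation. That gives you a quick reference when you introduce a new line or a new lot of agonist or fibronectin.

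You would only need to revisit the step if the appearance departed from that reference and induction fell with it. In that case, comparing your usual duration with about 12 hours less and 12 hours more would be the first test. For now, carry on as you are.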